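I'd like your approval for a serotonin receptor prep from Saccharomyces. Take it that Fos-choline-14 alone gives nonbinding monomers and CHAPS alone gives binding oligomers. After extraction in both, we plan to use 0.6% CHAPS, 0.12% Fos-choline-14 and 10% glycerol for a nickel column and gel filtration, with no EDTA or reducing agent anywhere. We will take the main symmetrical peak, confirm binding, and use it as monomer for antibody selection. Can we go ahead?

Damage to the nickel resin is the usual fear, but you have left out the chelators and reductants that cause it.

Look instead at how lopsided the mixture is, and at whether your checks could reveal the consequence. A formulation made mostly of one component may inherit that component's fault. Tests of uniformity and function cannot expose the fault if the unwanted product is also uniform and functional.

You have five times as much CHAPS as Fos-choline-14. At that proportion, melatonin receptor MT1 comes out as oligomers or aggregates, probably because pieces of lipid and protein remain undissolved. Its oligomers can look homogeneous and bind ligand. I can't say that your receptor will follow suit, but if it does, you could pass both checks and select antibodies against clusters with some surfaces hidden.

Run a pilot before committing. For MT1, just 0.1% CHAPS protects binding, although that is about a fifth of its critical micelle concentration, since Fos-choline-14 furnishes the micelles. Try extracting in 0.25% Fos-choline-14 with 0.1% CHAPS, and then use 0.1% of each, so that CHAPS never outweighs its partner. Compare the elution position with that in your planned buffer, and measure the particles by negative-stain microscopy. Scale up once a peak both binds ligand and contains particles small enough to be monomers.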